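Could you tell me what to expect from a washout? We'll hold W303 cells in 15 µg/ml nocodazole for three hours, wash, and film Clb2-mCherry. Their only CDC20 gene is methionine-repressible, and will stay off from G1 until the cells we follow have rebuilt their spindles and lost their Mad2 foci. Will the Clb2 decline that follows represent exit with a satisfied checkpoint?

Yes, it should. Your design resembles one that misleads, in which a restart is taken as proof that repairs are over. A restraint that weakens during repair can give way early. After an ordinary washout of this kind, many yeast cells begin destroying Clb2 with Mad2 still at kinetochores, probably because the last few unattached kinetochores can't reliably hold APC/C off.

For that to happen, though, APC/C has to be able to fire while attachment is incomplete. It needs Cdc20 to start anaphase, and you supply none until Mad2 has gone. By the time your cells can proceed, the checkpoint is already satisfied.

Expect Clb2 to stay high during repression and fall once Cdc20 accumulates. Remove the methionine as planned, and time exit from the start of the sustained decline.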